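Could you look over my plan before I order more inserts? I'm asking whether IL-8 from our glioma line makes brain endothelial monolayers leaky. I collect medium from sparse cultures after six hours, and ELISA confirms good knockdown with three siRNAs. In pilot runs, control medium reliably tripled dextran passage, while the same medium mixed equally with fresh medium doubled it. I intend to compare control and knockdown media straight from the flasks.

Most people would begin with that direct comparison, and for your cultures it is right. It fails when medium is strong enough to keep leakage at its ceiling even after most of the IL-8 is gone, in which case both media need diluting. Your pilot shows that halving the medium halves the rise above baseline, so you are already in the responsive range.

Keep your collection conditions the same and use the media neat. Warm them, replace the starvation medium completely, and include inserts with fresh serum-free medium. Read passage of 40 kDa FITC-dextran at 1 mg/mL after about an hour of treatment, without a long preincubation. Repeat with independent batches for all three siRNAs.

If leakage falls, check that recombinant IL-8 brings it back when restored to the control concentration. Compare with a neutralising antibody and with 200 nM SB225002, given 45 minutes ahead to inhibit CXCR2. When you write it up, say that you used undiluted medium, and confine the conclusion to these culture conditions.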